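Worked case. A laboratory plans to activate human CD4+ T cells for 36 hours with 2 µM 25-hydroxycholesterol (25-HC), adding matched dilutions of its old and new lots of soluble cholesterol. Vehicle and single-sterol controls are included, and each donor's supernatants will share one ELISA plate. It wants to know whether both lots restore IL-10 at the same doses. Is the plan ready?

Variation between plates cannot masquerade as a difference between lots, because each comparison sits on one plate. The design does pair an inhibitor with its pathway's product, and recovery in such experiments can mean either that the block was bypassed or that it was removed. Indeed, in these cells cholesterol restores the SREBP-2 target transcripts repressed by 25-HC, for reasons unknown. Anyone claiming a cholesterol shortage would need to measure them in the rescued wells.

That ambiguity misleads only when a rescue is used to infer what the cells lacked. This laboratory asks how much of each lot restores IL-10, and the curves answer that whichever route operates. Run the plan as written and compare the lots by ELISA alone.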